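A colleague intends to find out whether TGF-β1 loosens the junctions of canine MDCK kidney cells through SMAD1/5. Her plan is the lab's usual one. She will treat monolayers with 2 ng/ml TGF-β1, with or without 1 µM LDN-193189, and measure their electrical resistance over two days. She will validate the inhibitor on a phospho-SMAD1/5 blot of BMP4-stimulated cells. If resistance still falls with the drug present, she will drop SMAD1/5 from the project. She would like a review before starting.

The plan needs a different validation before it can justify dropping SMAD1/5. In the mammary lines MDA-MB-231 and NMuMG, 1 µM LDN-193189 blocks SMAD1/5 phosphorylation after BMP4, but only lowers it after TGF-β. Should MDCK cells behave likewise, the BMP4 blot would look perfect while leftover phospho-SMAD1/5 could go on loosening the junctions. I recommend these revisions.

1. Locate the peak of TGF-β-induced phospho-SMAD1/5 with a short time course. It typically comes at about one hour. A lysate taken after the two-day recording could be blank simply because the signal has faded.

2. At that peak, collect untreated cells, cells given TGF-β1, cells given 1 µM LDN-193189, and cells given both. Run them on one gel with a loading control.

3. Compare the two drug-treated lanes. This is the most important addition, because a stronger band in the one with TGF-β1 shows that the inhibitor leaves a residual response. If they match, and TGF-β1 alone gives clear induction, she can keep the single drug.

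4. If there is a residual response, combine 1 µM LDN-193189 with a low dose of the TGFBR1 inhibitor SB-431542. At her ligand concentration, 0.25 µM works in MDA-MB-231 and 0.125 µM in NMuMG, removing detectable induced phospho-SMAD1/5 while largely sparing phospho-SMAD2. How well those doses transfer to kidney cells isn't established, so she should use them as first guesses.

5. Probe the combination samples for both phosphoproteins. The induced SMAD1/5 band should be gone, and the SMAD2 band should remain close to that with TGF-β1 alone. She should avoid the familiar 10 µM dose of SB-431542, which abolishes both arms and would leave her unable to tell which one matters.

I would approve the resistance measurements with whichever treatment passes these checks, and have her decide the future of the SMAD1/5 work from those recordings.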